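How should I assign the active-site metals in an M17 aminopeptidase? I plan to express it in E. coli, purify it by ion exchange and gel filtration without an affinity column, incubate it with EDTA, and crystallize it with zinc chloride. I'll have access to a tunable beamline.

Nickel from a purification resin is the usual worry, but you aren't using one. I'd question taking the element from your recipe, since any input held fixed passes its error to the parameters that can move. Cell physiologists meet this when wrongly assumed ion permeabilities give a smooth calibration that overstates a voltage dye's sensitivity.

Your input would be zinc. Built over manganese, it would settle near 0.8 occupancy, and you'd report an underfilled site containing the wrong metal.

This enzyme can carry host manganese at both sites through EDTA and zinc-only crystallization, and an anomalous peak near 1 Å fits either element. Decide before final refinement. Back-soak a crystal and check its fluorescence for manganese at 5.90 keV and zinc at 8.64 keV. Then bracket the zinc edge at 0.98 and 1.305 Å on that crystal. A peak that rises at 1.305 Å argues against zinc, and the spectrum helps name its replacement.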